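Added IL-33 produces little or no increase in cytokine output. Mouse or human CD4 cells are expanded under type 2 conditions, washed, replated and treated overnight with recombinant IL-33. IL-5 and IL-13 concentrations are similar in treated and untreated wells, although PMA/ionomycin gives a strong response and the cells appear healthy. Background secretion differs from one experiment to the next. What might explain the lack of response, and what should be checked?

The likeliest explanation is that too few cells express ST2, the IL-33 receptor. One round of Th2 polarisation often gives little, especially in human cells, and PMA/ionomycin bypasses the receptor. Stain for ST2 just before treatment. If it is low, polarise naive-derived cultures for another one or two weekly rounds, or start from mouse memory Th2 cells or human CRTH2+ CD4 cells. If your cells come from helminth-infected mice, they are already primed and anti-CD3/CD28 holds ST2 down. Grow those for five days in just IL-2 (100 U/ml) and IL-33 (25 ng/ml), then wash and rest them before testing.

Next is a missing STAT5 signal. Washing removes the IL-2 that sustains ST2 and cooperates with IL-33, so include IL-2 or IL-7 at about 10 ng/ml in both treated and control wells.

The variable background suggests that residual TCR activation may also be masking a response. Remove beads or anti-CD3, rest the cells for two to three days in IL-7 or low IL-2, and replate at a fixed density, such as 100,000 per 200 µl. Check that the supernatants are not saturating the assay.

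Finally, IL-33 loses activity through oxidation. Use a fresh aliquot of the mature, species-matched protein, stored with carrier.

To separate these in one plate, give rested and unrested cells medium, IL-7, IL-33 at 10 to 50 ng/ml, or both cytokines for 24 and 48 hours. Include ILC2s or mouse bone marrow-derived mast cells to confirm IL-33 activity. If ST2+ cells still do not respond, add suboptimal anti-CD3, since human cells in particular may need TCR costimulation.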